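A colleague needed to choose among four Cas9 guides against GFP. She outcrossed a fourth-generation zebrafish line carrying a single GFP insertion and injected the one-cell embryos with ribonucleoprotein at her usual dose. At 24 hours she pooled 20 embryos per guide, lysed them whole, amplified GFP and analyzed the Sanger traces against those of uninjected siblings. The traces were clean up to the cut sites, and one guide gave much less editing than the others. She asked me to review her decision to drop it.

Her approach is sound. With a foreign sequence such as GFP, I first ask where the template for the PCR resides. When it is supplied on an injected plasmid, many copies appear to remain unedited in the cytoplasm. They swamp the edited copies in a whole-embryo lysate and can make a good guide look poor. That situation calls for isolating nuclei through a sucrose cushion and using about twice the usual ribonucleoprotein dose.

Her embryos, however, inherited GFP as a chromosomal insertion, and she injected no DNA. The target is therefore in the nucleus, just like an endogenous gene, and there is no cytoplasmic stock of it to dilute the signal. Purifying nuclei would add work and recover the same templates, and she has no reason to double the dose.

I advised her to keep the lysates and rank the guides by their TIDE indel estimates at equal doses. Provided the weak guide also comes last in a repeat injection, she can drop it and continue with the strongest.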